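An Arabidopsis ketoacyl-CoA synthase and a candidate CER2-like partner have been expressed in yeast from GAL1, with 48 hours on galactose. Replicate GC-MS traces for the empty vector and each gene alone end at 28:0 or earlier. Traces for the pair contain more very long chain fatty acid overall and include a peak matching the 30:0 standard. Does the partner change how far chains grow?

A peak appears only if the enzymes can make that chain and the culture lets it accumulate detectably. Absence therefore has two explanations, which is why a galactose run showing only larger amounts needs repeating from the constitutive GPD promoter, on glucose for 72 hours, in a wild-type diploid.

Presence means both requirements were met. Here the pair made 30:0 and no control did, so it follows that induction has not concealed extension. Keep the protocol and report that the partner supports elongation to at least 30 carbons in this yeast.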